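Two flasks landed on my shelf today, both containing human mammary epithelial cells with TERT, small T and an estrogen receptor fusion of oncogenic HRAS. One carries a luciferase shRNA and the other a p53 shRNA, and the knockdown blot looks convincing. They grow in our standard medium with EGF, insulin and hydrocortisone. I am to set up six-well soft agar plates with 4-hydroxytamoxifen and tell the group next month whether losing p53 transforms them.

I must keep EGF, insulin and hydrocortisone out for the first three days in agar. Supplied continuously, they can let the luciferase controls form so many colonies that a real p53 effect disappears. I will wash the cells and make both agar layers and the overlay with inducer but without those supplements. On day 3 I will restore all three, maintain induction, and count at about three weeks. This timing rests on one cell system, so I will run continuously supplemented wells alongside to see whether withdrawal suppresses my controls while sparing the knockdown.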